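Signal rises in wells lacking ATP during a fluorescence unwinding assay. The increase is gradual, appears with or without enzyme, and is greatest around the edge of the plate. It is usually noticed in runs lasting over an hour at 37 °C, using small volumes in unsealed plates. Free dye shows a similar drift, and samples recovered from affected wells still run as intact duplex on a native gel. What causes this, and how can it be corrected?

The cause is almost certainly evaporation. Small, unsealed volumes lose water at 37 °C, fastest at the plate edge, which concentrates the fluorophore and shifts the meniscus relative to the optics. Drift with free dye and without enzyme, together with intact duplex on the gel, rules out unwinding or nuclease activity as the explanation.

To confirm it, run identical plates of free dye with and without a seal, weighing each before and after. The unsealed plate should lose mass and drift, while the sealed one stays nearly flat.

Correct it in this order:

1. Seal the plate with optically clear film, such as qPCR film, pressing firmly around the edges. Spin briefly to remove bubbles and droplets. This is often enough by itself.
2. Prevent condensation, which causes its own drift. Prewarm the plate and reagents, and set the top heater 1 to 2 °C warmer if the reader allows. Reading a clear-bottomed plate from below also helps.
3. Fill the outer one or two rows and columns with water or buffer, and distribute samples and controls across the interior.
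4. Increase the volume to about 40 to 50 µL in a standard 384-well plate, or 100 to 200 µL in a 96-well plate.
5. Shorten the run if initial rates are all that is needed.

If injections make sealing impossible, overlay the wells with mineral oil after checking that the enzyme tolerates it. For very small volumes, a qPCR instrument held at 37 °C with its heated lid on is a good alternative. Drift that persists after sealing and levels off early usually reflects temperature equilibration, so allow 10 to 15 minutes before starting with ATP.

Small residual drift can be subtracted using no-ATP wells in comparable positions. Subtraction cannot rescue badly affected runs, because evaporation also concentrates the enzyme, salt and magnesium and so changes the rate. For existing data, use the early time points from interior wells.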